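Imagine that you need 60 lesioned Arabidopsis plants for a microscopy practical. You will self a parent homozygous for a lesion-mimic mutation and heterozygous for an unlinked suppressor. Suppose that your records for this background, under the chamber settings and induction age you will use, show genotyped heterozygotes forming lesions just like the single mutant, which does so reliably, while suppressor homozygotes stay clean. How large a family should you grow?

This is ordinary Mendelian arithmetic, and three quarters is the right fraction to use.

There are families in which that fraction fails badly. A mutation that is recessive for other traits can prevent lesions with a single copy. The heterozygotes, who make up half the family, then join the clean class, and you get a third of the lesioned plants you planned for. That is why we care how heterozygotes behave for the particular trait and background.

But look at what your records contain. You already know that the heterozygotes form lesions, in this background and under these conditions, and you know that the suppressor homozygotes don't. The question is answered, and another pilot would add nothing.

So set p to 0.75 and add the usual margin for chance. For about 97.5% confidence, we want Np − 2√(Np(1−p)) to reach 60. Try 92 plants. You expect 69 with lesions, the margin is a little over eight, and that leaves just over 60. Sow enough seed to establish 92 plants, and induce them as planned.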